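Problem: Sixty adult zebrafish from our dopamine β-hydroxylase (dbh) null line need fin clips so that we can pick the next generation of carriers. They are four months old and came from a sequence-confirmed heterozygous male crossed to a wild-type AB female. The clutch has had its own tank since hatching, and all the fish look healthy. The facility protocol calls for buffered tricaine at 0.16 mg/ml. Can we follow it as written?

Solution: Yes. That concentration is a concern for adult dbh−/− fish, which often die after it but survive 0.08 mg/ml. Any ungenotyped group that could include them needs the half dose from the outset. Your fish have a wild-type mother, however, so each is either wild type or heterozygous, and no problem has been reported for heterozygotes.

Mix 8 ml of buffered 4 mg/ml stock with 192 ml of system water. Clip each fish once it is unresponsive, return it to fresh water, and watch until it swims normally.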